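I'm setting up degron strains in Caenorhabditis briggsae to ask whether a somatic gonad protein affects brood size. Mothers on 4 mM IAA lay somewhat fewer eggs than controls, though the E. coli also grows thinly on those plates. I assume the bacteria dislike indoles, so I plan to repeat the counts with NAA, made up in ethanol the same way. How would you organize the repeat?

Swapping to NAA is the natural move, but at 4 mM from ethanol it can also leave thin lawns, and underfed mothers lay fewer eggs. Use its potassium salt, K-NAA, adding 16 mL of a 250 mM aqueous stock per liter. Support for its lawn advantage is only qualitative, so inspect identically seeded plates and equalize food if needed. Then count pilot broods on both K-NAA and IAA, against plain and ethanol-matched plates respectively, including untagged mothers. In C. elegans these auxins can give different phenotypes, with neither reliably better, so test both in your species.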